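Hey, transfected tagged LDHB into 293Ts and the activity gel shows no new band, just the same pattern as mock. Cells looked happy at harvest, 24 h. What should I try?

My best bet is too little tagged protein to show above the strong endogenous LDH. Blot the same lysate for the tag and for LDHB, which tells you whether it is there and how it compares with endogenous.

1. If expression is weak or absent, harvest at 48 hours and include a GFP well to check transfection. Try 2 µg DNA per six-well dish well at about 70% confluence. If GFP looks good but LDHB stays absent, sequence the plasmid.
2. If expression is strong, the activity may be hiding under the usual bands. A small tag may barely shift LDHB, and it forms mixed tetramers with endogenous subunits. Load 2 to 10 µg, run longer and stop the stain early, looking for a shift towards the faster isoenzymes. Blotting a duplicate native gel will locate the tag.
3. If the tag runs where there is no activity, it may be disrupting folding or assembly. Move it to the other end, preferably the C terminus since the N-terminal arm helps hold the tetramer together, or use a smaller tag with a flexible linker.

Include untagged LDHB next time as a positive control. If the gel stays ambiguous, pull down the tag and follow NADH loss at 340 nm with pyruvate, remembering that endogenous subunits can come along and contribute.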